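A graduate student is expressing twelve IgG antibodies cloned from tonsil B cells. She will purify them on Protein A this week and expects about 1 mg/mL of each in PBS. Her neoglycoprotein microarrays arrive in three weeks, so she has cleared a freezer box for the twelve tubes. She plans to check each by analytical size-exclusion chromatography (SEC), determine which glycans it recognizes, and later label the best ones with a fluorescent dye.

She should add 0.2 M trehalose before the first freeze and judge sample quality on the array itself.

**Question 1. Why are plain PBS and an SEC check insufficient?**

Freezing unprotected IgG can create new binding, probably through aggregation or partial unfolding. The false signals can look selective and grow with repeated thawing while the SEC trace barely changes. Stabilizers limit this damage but are not known to reverse it.

**Question 2. How should she prepare the antibodies?**

She should keep the acidic elution brief, because minutes at pH 2.5 can cause similar artifacts, and follow it with preparative SEC if possible. Next she measures concentration and reserves an unfrozen reference, profiling it as soon as she can. She mixes 100 µL of 1 M trehalose with each 400 µL of antibody, which turns 1 mg/mL into 0.8 mg/mL. She quickly freezes 20 µL aliquots, stores them at −80 °C, and thaws each once in water.

Bovine serum albumin (BSA) at 1% also protects, using one volume of 10% stock to nine of antibody, but it would interfere with labeling, absorbance and SEC. If she suspects that trehalose competes with a glucose-binding clone, she should compare both additives.

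**Question 3. Which signals can she believe?**

She should run an antibody against a known protein, purified and stored identically. Dinitrophenylated BSA and a Kdo trisaccharide can reveal freezing damage, while highly charged glycosaminoglycans can reveal acid damage. Comparing fresh and deliberately stressed control antibody identifies such spots on her own slides.

Signals are suspect if they appear in the control, follow charge, or require one linker. Binding to related glycans is more convincing. She should set aside clones that bind only artifact-prone spots, retest important ones after preparative SEC or fresh expression since they might be true binders, and confirm hits independently. Evidence for the protection is narrow and does not cover months of storage, so her unfrozen reference matters.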